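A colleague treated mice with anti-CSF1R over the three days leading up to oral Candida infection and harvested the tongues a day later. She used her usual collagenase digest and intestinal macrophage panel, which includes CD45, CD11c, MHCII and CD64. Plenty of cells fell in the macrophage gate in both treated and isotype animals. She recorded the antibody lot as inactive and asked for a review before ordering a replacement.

These data give no reason to discard the lot. Even when this short treatment works, the infected tongue retains about the control number of Langerin⁻ CD11c⁺MHCII⁺ cells, mostly macrophages and monocyte-derived cells. What it loses is Langerin⁺ dendritic cells.

Her intestinal protocol could miss that loss twice. Collagenase alone can leave these cells in the epithelium, and any that emerge would be called macrophages, since they are CD64-high despite expressing the dendritic cell factor Zbtb46.

She should repeat the harvest, incubating trimmed, minced tissue with 1 mg/ml trypsin, 2.4 mg/ml collagenase IV and DNase I for 45 minutes at 37°C, with no gradient afterward. She should then plot Langerin against CD11b within live CD45⁺CD11c⁺MHCII⁺ cells, set Ly6C⁺CCR2⁺ recruits apart, and count with beads. A steep Langerin⁺ decline relative to infected isotype animals would show that the antibody is active.

Because this expectation rests on little evidence, I would also add uninfected treated and control groups. They could reveal a partial resident loss hidden by arriving monocytes.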